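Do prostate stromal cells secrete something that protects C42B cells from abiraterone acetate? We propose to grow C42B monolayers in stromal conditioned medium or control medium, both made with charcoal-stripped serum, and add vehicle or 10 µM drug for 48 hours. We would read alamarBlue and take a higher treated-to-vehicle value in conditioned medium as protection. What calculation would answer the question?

A well's signal is F = N × q, where N is cell number and q is dye reduction per cell. Normalising to vehicle cancels q only if treatment leaves it unchanged.

Here, abiraterone acetate raises F without increasing DNA or ATP, and cell-free blanks miss this. Any effect of conditioned medium on that rise could imitate or mask protection.

Estimate N with PicoGreen instead, calculating S = treated DNA ÷ vehicle DNA in each medium. Conclude protection only if the drug lowers S below one, conditioned medium reproducibly restores it, and ATP or counts agree.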